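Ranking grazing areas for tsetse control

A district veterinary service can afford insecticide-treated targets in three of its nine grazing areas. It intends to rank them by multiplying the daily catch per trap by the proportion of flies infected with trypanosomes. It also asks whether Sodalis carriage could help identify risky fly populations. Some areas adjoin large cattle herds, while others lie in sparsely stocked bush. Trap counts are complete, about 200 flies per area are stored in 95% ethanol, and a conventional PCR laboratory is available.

The ranking depends heavily on which tissue enters the tube. Use the head with its proboscis. A whole fly contains remnants of its recent meals, and ingested trypanosome DNA is reported to stay detectable for up to eight days in the abdomen, compared with 24 hours in the head.

The fraction positive from residue is roughly q × w / f, where q is the small fraction of meals containing parasites, w is the detection window and f is the feeding interval. With q = 0.06 and f = 3 days, this gives up to 16% for abdomens and 2% for heads. Because q varies with the local hosts, the error can reorder the areas.

1. Record each fly's area, species and sex, and score wing fray for age.
2. Detach the head and proboscis with a new blade, and archive the body.
3. Freeze the tube in liquid nitrogen, crush the tissue, purify on a column and elute in about 60 µL.
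4. Run ITS1 PCR, scoring T. vivax, T. congolense and T. brucei. The last occurs in heads much more often than its life cycle would imply.
5. Test that same eluate for the chromosomal haemolysin gene of Sodalis, and check apparent absence by qPCR.
6. Verify negative extracts with a tsetse PCR, and sequence representative positives.
7. Fit one logistic regression per trypanosome species on Sodalis, sex, age and a combined area-and-fly-species factor, since pooling can manufacture associations. Include interactions only if positives are plentiful.
8. Multiply each area's catch rate by its head-positive proportion, and rank the products with their uncertainty.

The index rests on a proxy. A positive head may reflect a very recent meal and does not establish transmissibility, while midgut-only infections go uncounted. The clearance times are provisional, and sensitivity against dissection is unknown. Where funds permit, test a subset of archived abdomens to see how much tissue choice matters locally.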